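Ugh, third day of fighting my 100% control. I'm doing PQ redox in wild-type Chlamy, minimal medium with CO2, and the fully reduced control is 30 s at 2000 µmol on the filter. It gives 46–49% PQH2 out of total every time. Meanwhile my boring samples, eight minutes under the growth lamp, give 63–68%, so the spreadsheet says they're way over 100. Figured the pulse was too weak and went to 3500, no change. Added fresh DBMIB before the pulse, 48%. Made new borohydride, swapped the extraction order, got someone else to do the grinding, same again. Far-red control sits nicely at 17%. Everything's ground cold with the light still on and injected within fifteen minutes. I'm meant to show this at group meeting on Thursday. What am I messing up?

Probably nothing. In Chlamy, a 30-second pulse isn't a ceiling for samples lit for minutes. With no change from brighter light or DBMIB, your pulse very likely does reduce the whole photoactive pool, about 30% of total PQ, so you can stop fighting it. But you also extract PQ from plastoglobules and other stores. Over eight minutes of even moderate light, PQH2 probably exchanges with those stores, which a 30-second control can't capture.

The exchange isn't proven, so if you have time, give one culture eight minutes under the growth lamp, then extract in triplicate directly, after the pulse, and after your usual far-red treatment. Run your original controls alongside. If the pulse now gives about 65% or more and far-red stays well above 17%, the background has shifted, as exchange would predict. If far-red returns to 17%, the extra PQH2 can be reoxidized in that time, which doesn't rule out exchange. Check total PQ per chlorophyll in your existing runs too, since an increase would suggest new synthesis.

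If the pulse still gives 48% after preillumination, suspect the filter step, especially if your ordinary samples are lit in liquid. Illuminate and harvest both identically.

For Thursday, lead with raw PQH2 as a percentage of total, and label the controls "far-red" and "30 s pulse". Show the spreadsheet value uncapped, as an index that can exceed 100% rather than a literal percentage of the thylakoid pool, and compare treatments at equal durations. That eight minutes of growth light beats a saturating pulse is a reproducible result worth presenting.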